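A step chosen for one purpose can also remake the molecules passing through it. I have been reading about a brominated pollutant whose extraction from sediment promotes conversion, probably a rearrangement, to a faster-eluting form. Its usual chromatographic peak shrinks, and it may go undetected.

Likewise, a blood cell lysate used to synthesize a protein can also phosphorylate it. In frog egg extract, that protein then reaches a degradation-resistant form sooner, and looks more stable than it should. Neither preparation delivers quite what its user supposes.

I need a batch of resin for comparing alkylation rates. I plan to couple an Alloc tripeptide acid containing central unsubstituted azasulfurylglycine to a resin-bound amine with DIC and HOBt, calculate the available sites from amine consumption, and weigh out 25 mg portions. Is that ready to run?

I too am counting on an unusual molecule emerging whole, with activation in place of extraction or translation. This fragment can leave mostly its N-terminal residue behind on the resin, probably when its sulfonyl-bound hydrazide nitrogen is deprotonated. Amines would disappear without creating alkylation sites, which I could overcount severalfold.

I will therefore put Fmoc on that nitrogen while the Alloc fragment is still a tert-butyl ester, using 1.2 equivalents of Fmoc-OSu with sodium carbonate. Ester cleavage, coupling and capping come next, with LC-MS to establish that the chains are whole. Two 30-minute treatments with 20% piperidine will then uncover the sites for alkylation.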